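Choosing Hsf1 reporters for stresses other than heat

In budding yeast, synthetic and native Hsf1 reporters measured as protein can all respond strongly to heat yet disagree on other stresses. Screening with one type and requiring confirmation by the other can therefore discard responses.

In exponential cells, peroxide alone can induce lacZ driven by a synthetic heat shock element (HSE) without clearly raising Hsp26-GFP or Btn2-GFP. Glucose starvation can raise both fusions, slightly in exponential cells and most clearly in stationary phase, while lacZ responds poorly, though the evidence for this starvation contrast is thin. The pattern applies to strain BY4741, and dose or sampling time might change it. Results differ between labs, so check it in your own system.

The cause is unknown. Each stress may produce a form of Hsf1 that favors different HSEs. Alternatively, other regulators such as Msn2, or differences between assays, may explain the split, so a flat reporter could be the accurate one. Either way, responding to one stimulus does not qualify a reporter for another.

Before screening, spend a few days testing both reporter types in three wild-type cultures at your intended growth phase. Include a matched mock, heat, and your stress at two doses, sampled early and late. If only heat works, check target mRNA before reporting no detectable activation. If heat also fails, check culture density and the assay.

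Measure heat and peroxide responses at A600 0.2–0.8, because both can be lost in stationary phase. Starvation signals may be slight at that density. Workable treatments are 42°C for 20 minutes, or 3 mM hydrogen peroxide for 30 minutes followed by another 20 minutes at 30°C. For starvation, shift exponential cells from 2% to 0.05% glucose (controls to 2%), grow to the intended phase, then give 3 hours in matching fresh medium.

If only one reporter responds, keep the response as a candidate and test whether it depends on Hsf1. First try measuring target mRNA and mutating the responding promoter's HSEs. Do not attribute the response to Hsf1 if the mutation leaves it unchanged.

When scoring deletions, use a second stress to show that the reporter still works. Heat is not a universal positive control: in this strain, HSE-lacZ needs SIR2 for heat and YAP1 for peroxide, and each deletion spares the other response.

Any one of these reporters suffices for acute heat shock in exponential wild-type cells of this strain. If you only need to know whether Hsp26 or Btn2 accumulates, measure that protein. Require agreement between reporters when both detect your stress at the same dose, timing and growth phase in your strain. Otherwise, screen with the one that responds and do not let the other veto it.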